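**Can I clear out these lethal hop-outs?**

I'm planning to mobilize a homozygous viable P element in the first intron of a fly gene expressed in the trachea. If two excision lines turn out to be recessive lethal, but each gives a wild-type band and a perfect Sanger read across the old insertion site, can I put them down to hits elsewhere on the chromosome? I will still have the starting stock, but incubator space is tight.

**Best answer**

Not on that evidence. Either line could be an allele of your gene, with a lesion outside the stretch you read. Apparently precise lethal excisions can carry an indel of a few bases 1–2 kb away. That is known from just one insertion, at *acal*, and the indels may be causal or incidental, so let a cross decide your case.

Cross both lines and the starting stock to a deficiency covering the locus. If everything complements, outcross and see whether the lethality separates from the locus.

If an excision fails while the parent complements, test independent alleles and neighboring genes. Then collect homozygous embryos using a GFP balancer and sequence the whole gene with its flanks, however normal the bands look. Compare against the parent as well as the background strain, reference and other alleles. Confirm any unique change with a fresh PCR, treat it as a candidate, and test transgenic rescue to tie the lethality to the region.

For now, keep both stocks and order the deficiency.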